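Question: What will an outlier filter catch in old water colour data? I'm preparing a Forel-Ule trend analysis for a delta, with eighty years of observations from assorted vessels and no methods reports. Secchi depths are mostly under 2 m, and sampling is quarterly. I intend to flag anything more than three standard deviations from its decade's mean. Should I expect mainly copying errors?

Best answer: Your filter trusts the majority in each decade, although you don't know what range that majority could measure. When most instruments share a low ceiling, their readings agree tightly, and an occasional correct reading from above it looks like the mistake.

In a delta, that could mean an early mass of 10s and 11s with a rare 17. The filter would flag the 17, keep the understated values, and leave you with an even cleaner false rise towards brown.

The reason to suspect this is that the scale has two halves, Forel (1-11) and Ule (12-21), and older vessels may have sailed with only the first, unrecorded. The evidence for this is limited and indirect, so check your own data before filtering.

For samples with Secchi depths of roughly 2 m or less, list each year's share at 12 or above, at 11, and blank. Years nearly devoid of high classes, when similar water often reaches them in full-scale years, are probably capped. Don't date the change from the first high reading, which could reflect occasional use of a full kit. Find where high classes become consistent, exclude the whole capped stretch before that, and only then screen for outliers.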